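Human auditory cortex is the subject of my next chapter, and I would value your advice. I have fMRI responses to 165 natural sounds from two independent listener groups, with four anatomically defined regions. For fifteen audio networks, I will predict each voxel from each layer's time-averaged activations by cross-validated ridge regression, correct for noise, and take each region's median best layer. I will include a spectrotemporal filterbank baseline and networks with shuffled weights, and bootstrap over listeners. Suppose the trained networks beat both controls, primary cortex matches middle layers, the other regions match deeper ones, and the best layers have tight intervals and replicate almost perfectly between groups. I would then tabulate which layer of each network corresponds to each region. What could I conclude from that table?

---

Each entry in the table will name the winner of a prediction contest, so I need to know what can make a layer win. Could noisier regions simply favour different depths? Noise correction rescales a voxel's scores equally across layers, leaving its winner unchanged, and replication makes random selection an unlikely explanation. What about time-averaging? It discards timing, but the slow fMRI response to each sound loses much of that too. It limits the claim to average responses without undermining the comparison.

What happens when the activations enter the regression? With only 165 sounds, ridge cannot use thousands of features independently. It retains directions of high variance and shrinks the rest. A layer whose variance is concentrated in a few directions may contain the relevant information yet predict poorly, while one with variance spread more usefully can win. Indeed, rescaling those directions can change the score without adding or removing any information. Effective dimensionality changes with depth, so the winner may partly reflect how well a layer suits this regression and sample size.

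Do the controls exclude that? Beating the filterbank and shuffled networks shows that training helps, but training also changes dimensionality. Would tight intervals and replication exclude it? Both groups hear the same sounds and are fitted with the same activations, so any such advantage recurs exactly. Resampling listeners could make a tiny, biased lead look very secure.

Could this explain the regional ordering as well? An advantage shared by all regions would pull them toward the same layer, so their difference suggests something real about their responses. Still, it need not mean they perform those layers' computations.

I would read the table as showing which layers predict best under this procedure, supporting a broad distinction between primary and nonprimary cortex. I am fairly confident that it cannot establish layer-to-region correspondence. I would show the full prediction curves beside it, and check whether the peaks survive matching effective dimensionality across layers before interpreting particular depths.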